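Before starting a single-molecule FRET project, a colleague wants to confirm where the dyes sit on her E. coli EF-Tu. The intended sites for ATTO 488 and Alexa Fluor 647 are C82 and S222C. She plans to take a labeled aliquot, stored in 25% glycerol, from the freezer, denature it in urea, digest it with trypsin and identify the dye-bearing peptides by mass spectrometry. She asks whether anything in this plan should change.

Frozen stocks of this protein deserve caution when the readout is a FRET histogram. There, on anecdotal evidence, thawing can unpredictably introduce a population at about 0.9 to 1 that resembles the closed state, so one uses never-frozen protein or checks each thawed tube against a fresh GDP reference.

Her sample, however, will be unfolded and cut into peptides. She is asking which cysteines carry covalently attached dye, and the distance between the dyes in the folded protein has no bearing on that. She should thaw the aliquot and digest it as planned.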